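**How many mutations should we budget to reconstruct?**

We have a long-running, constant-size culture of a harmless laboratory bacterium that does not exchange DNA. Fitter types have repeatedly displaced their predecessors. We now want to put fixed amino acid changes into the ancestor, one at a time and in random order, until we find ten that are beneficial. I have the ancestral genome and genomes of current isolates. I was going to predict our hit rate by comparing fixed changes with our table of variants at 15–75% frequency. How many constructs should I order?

**Best answer**

That table could leave you short. Clonal sweeps also fix mildly harmful mutations, and omitting high-frequency variants makes those look beneficial.

Calculate R = non-synonymous/(synonymous + 1) for your polymorphisms. If R below 15% clearly exceeds R at 15–75%, hitchhiking is likely, so recalculate using all unfixed variants from 15% up. Keep your original window if competing beneficial clones dominate, and distrust both under background selection.

Your approximate hit rate is f = 1 − R × (synonymous fixations/non-synonymous fixations). If f is positive, budget roughly 10/f constructs, and price both windows to see how much the choice matters.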